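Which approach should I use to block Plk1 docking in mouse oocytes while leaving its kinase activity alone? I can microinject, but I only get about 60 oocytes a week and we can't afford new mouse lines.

I'd inject mRNA encoding the isolated Plk1 polo-box domain (roughly residues 345 to 603) with a fluorescent tag. It competes for docking sites while leaving the endogenous kinase domain untouched. Use the H538A/K540M version, which binds phosphopeptides poorly, as your control.

Inject 5 to 10 pl at the germinal vesicle stage, starting around 0.5 to 1 µg/µl, and hold the oocytes in milrinone or IBMX for three to four hours before release. Spend the first week finding the lowest dose that displaces Plk1 from kinetochores and MTOCs, staining with an antibody against the N-terminal region so it won't detect your fragment. After that, run about 25 oocytes per construct weekly for three weeks, imaging live and then fixing the same cells. Use the spares for comparison with 100 nM BI 2536.

The main limitation is that the fragment can also mask those sites from other proteins. Phosphorylation of docking-dependent substrates will fall too, so don't use them to judge whether the kinase is still active.

If you need stronger evidence, deplete Plk1 by Trim-Away and rescue with wild-type or polo-box mutant protein that the antibody doesn't recognise. That's cleaner, but takes many more oocytes to establish. If H538A/K540M still localises in either approach, its intact peptide-binding cleft may be sustaining some docking, so add W414F and compare at matched expression. Poloxin is useful when you need to choose the time of inhibition, although its off-target effects make it supporting evidence only.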